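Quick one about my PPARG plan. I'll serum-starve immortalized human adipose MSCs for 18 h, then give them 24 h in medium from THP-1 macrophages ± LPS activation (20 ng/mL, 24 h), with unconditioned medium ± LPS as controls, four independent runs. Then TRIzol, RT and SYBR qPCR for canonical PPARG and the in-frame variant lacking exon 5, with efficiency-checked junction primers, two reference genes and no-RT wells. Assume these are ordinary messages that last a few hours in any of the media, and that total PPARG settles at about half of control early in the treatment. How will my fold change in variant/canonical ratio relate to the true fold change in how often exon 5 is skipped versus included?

Let's start with what the qPCR sees: the standing amount of each junction. At steady state, each amount is its production rate divided by its decay rate. Our ratio is therefore the skipping-to-inclusion ratio multiplied by the variant-to-canonical half-life ratio. Total transcription drops out, and a fixed half-life difference cancels when we divide treated by control.

Now suppose splicing doesn't change at all. Could halving transcription fool us? Briefly, yes, because the shorter-lived message falls first. Give the two illustrative half-lives of two and four hours, and the ratio shifts by roughly 20% at its worst. But with about twenty hours to settle, the slower message has had five half-lives, leaving a distortion of roughly 3%. A lasting false signal would need treatment to change their relative stability. We have no particular reason to expect that, and the in-frame skip creates no premature stop to trigger nonsense-mediated decay.

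Could something hide a real change? The variant primer might misprime on canonical cDNA, pulling our fold change towards one. If the variant were 10% of canonical, we would need around 1% cross-amplification to matter even modestly. A well-designed junction primer usually does much better, and a canonical-only template would confirm it.

So our measured fold change should closely match the true fold change in skipping versus inclusion. Unchanged splicing gives about one, and doubled odds of skipping give about two, despite total PPARG halving. The reference genes cancel from this ratio, and we compare each conditioned medium with its LPS-matched unconditioned control.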